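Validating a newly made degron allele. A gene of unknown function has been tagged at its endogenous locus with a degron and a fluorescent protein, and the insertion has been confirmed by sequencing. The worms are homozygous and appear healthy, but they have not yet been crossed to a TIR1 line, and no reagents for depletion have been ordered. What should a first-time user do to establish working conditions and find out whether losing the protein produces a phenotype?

Start the TIR1 cross now, then confirm that the protein disappears before looking for a phenotype. Assuming a standard AID* or mIAA7 tag, I would order 5-Ph-IAA and a somatic eft-3-driven TIR1(F79G) strain from the CGC, since this pairing gives little degradation without ligand. Ordinary TIR1 with 1 mM IAA or K-NAA is leakier, but useful if the driver you need only exists in that form. In that case, pilot both auxins with solvent and untagged controls, since they can give different phenotypes and neither is consistently better.

1. Image the tagged strain across stages to learn where and when the protein is expressed. Germline or maternal protein calls for a germline driver such as mex-5 or sun-1. Choose a TIR1 insertion on another chromosome, with a marker that won't obscure your tag.
2. Make both loci homozygous, confirm by PCR, and freeze the strain. Compare its untreated fluorescence, growth and brood size with the tagged parent, including N2 to reveal effects of the tag.
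3. Make a 100 mM stock of 5-Ph-IAA in DMSO and store aliquots dark at -20°C. Add it to NGM cooled to about 55°C, and pour matched solvent controls. Keep plates cold and dark, and use them within a month.
4. Try 0, 1, 5 and 50 µM, imaging 15 to 20 animals at 1, 4 and 24 hours with fixed settings. Use untagged worms to measure autofluorescence, and take the lowest dose giving maximal loss. If the signal is too faint, use a western against the tag.
5. Treat from L1 to score growth, morphology, movement and fertility, and from L4 to score brood size and embryonic survival. Run the experimental and TIR1-only strains with and without ligand on three separate days, using about 50 larvae or ten individual mothers per condition.

If fluorescence persists, test your plates with a known degron strain, then try another driver. If it disappears and the worms look normal, continue treatment into the next generation and compare with RNAi or a deletion before calling the gene dispensable, because undetectable amounts of protein can still be enough.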